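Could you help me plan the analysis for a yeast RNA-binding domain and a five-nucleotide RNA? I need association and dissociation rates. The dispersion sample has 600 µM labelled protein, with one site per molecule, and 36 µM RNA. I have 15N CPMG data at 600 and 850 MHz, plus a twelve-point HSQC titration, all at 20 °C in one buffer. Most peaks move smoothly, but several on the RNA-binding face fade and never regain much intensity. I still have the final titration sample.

Let the titration set the bound population, pB, and give the complex its own R2. Your faded peaks may reflect exchange between bound arrangements. The standard fit forces both states to share R2 and accommodates the extra relaxation by reducing pB. This can make Kd roughly ten times too large while leaving |Δω| correct. That estimate comes from a single peptide-binding domain, so step 6 tests your case.

1. Examine the last titration spectra and list the residues that remain weak, allowing for leftover free-bound broadening. Warm your final sample. If the peaks recover, exchange is a likely cause.

2. Obtain Kd at 20 °C from peaks in fast exchange or from full lineshape analysis.

3. Calculate pB = [S − √(S² − 4PL)]/(2P), with P = 600 µM, L = 36 µM and S = P + L + Kd. A Kd of 120 µM, for instance, would give about 0.050. Verify both concentrations, since errors in them can end up in the bound R2.

4. Hold pB there and fit both fields together using the Bloch-McConnell equations. Vary free and bound R2 for every residue and field, one global kex, and one |Δω| in ppm per residue.

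5. Compute koff = (1 − pB)kex and kon = koff/Kd. Refit over the plausible ranges of Kd, P and L.

6. Run the standard fit too, and compare its Kd, (1 − pB)(L/pB − P), with the titration. The constrained version should fit no worse, reproduce the titration shifts, and assign high bound R2 to your listed residues. Expect little gain in χ². Its match to the titration Kd is built in and proves nothing.

7. Quote both off-rates, because theory suggests the standard kex absorbs the R2 difference. Treat bound R2 as an effective value. Describing the hidden conformations would take more data and at least three states.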